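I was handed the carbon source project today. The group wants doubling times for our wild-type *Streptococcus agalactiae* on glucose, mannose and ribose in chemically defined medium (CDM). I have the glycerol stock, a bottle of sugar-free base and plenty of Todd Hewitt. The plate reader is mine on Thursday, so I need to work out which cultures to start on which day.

Ordinarily I would give the cells a couple of nights in CDM to get used to it, but that could change their genotype. Mutants of the fatty acid synthesis repressor FabT can build up within one to three CDM cultures, and I might report their doubling times as wild type. The evidence covers only one background and recipe, but I cannot assume even one night is safe.

I will streak on Todd Hewitt on Tuesday and put three colonies into separate Todd Hewitt broths on Wednesday. On Thursday I will regrow them to OD600 0.4, set pellets aside, wash twice in base, and seed the sugars and a no-sugar control at 0.05. Reaching 0.8 then costs only log2(0.8/0.05) = 4 generations in CDM. I will drop the first doubling or two, fit the straight part of ln(OD), and divide ln(2) by the slope.

Selection could still happen in the wells, so on Friday I will send *fabT* amplicons from the inocula and whole endpoint cultures for sequencing. Mixed peaks would flag mutants, though I could miss any below about 15–20%.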